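An immunologist would assume that antibodies boosted by an influenza vaccine will appear in images of the vaccine protein with antibody fragments attached. From my reading, some don't, possibly because weak binders detach during purification while strong ones stay. What carries over is that preparation can delete the least secure part of a sample and leave a convincing remainder.

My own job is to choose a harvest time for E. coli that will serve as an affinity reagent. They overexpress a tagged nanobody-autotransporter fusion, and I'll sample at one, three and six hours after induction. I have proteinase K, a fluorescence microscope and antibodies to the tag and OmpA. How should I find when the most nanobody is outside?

Digesting whole cells would also mean interpreting a remainder, after a step that may remove more than intended. OmpA would be my tight binder, and internal fusion my weak one, although it would vanish through protease entering a damaged envelope. If damage grows with induction time, I'd mistake it for rising display and harvest the leakiest cells.

With difficult fusions, around nine-tenths of OmpA can survive, possibly because it's anchored, while barely over half of soluble periplasmic SurA does. Losing half my fusion could therefore mean nothing is outside. I'll order a SurA antibody and compare mock and digested portions at every time point. Only times when fusion loss clearly outstrips SurA loss will count, and I'll confirm and compare those by staining unpermeabilized cells.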